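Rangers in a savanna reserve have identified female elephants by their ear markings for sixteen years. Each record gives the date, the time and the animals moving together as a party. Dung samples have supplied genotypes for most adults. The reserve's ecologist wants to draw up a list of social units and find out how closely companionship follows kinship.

Most people would first connect females seen together in at least two years and call each connected set a unit. Consider how those connections arise. If a pair has an independent chance q of being recorded together each year, its chance of qualifying after T years is

1 − (1−q)^T − Tq(1−q)^(T−1).

This approaches one for any positive q. Occasional companions and recently merged families eventually look like lifelong associates, often through so many links that removing one changes nothing. The sets must therefore be provisional, and we must restore time before consulting genotypes.

Within one well-observed year, suppose two females are identified on a and b days and share a party on x. Dividing shared days by their average sightings gives the half-weight index, 2x/(a+b). Unlike a link, it can fall again.

Subsets living apart produce blocks of high indices, so divide each yearly network by eigenvector-based modularity. Values above about 0.3 suggest subdivision, while absolute eigenvector values below 0.1 mark uncertain assignments.

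A merger has a direction, so count the subsets' days together and apart annually. A sustained climb to near-constant company means keeping the original units and recording when they merged. Fluctuation means one unit with labelled modules. Lacking a validated cutoff, analyse both pooled and split versions.

Now test relatedness against membership by matrix permutation. Within units with all adult females genotyped, measure preference as periods in the same party divided by periods when both were identified, leaving zero denominators missing. Exclude only the pairs of mothers with their dependent calves, and run permutations with two-hour and daily periods. Small units give little power. Match modules against genetic mother-offspring clusters, since separate matrilines can generate a correlation, and repeat between-unit tests without merging pairs.

This approach rests on limited evidence from whales, so check whether the periods suit elephant movements. Sparse years cannot establish cohesion.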